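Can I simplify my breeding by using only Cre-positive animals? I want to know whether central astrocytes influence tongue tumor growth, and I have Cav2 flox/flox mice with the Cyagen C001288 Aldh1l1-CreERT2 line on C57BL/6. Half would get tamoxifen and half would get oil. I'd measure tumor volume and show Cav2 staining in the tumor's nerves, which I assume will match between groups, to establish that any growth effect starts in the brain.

Keep the Cre-negatives, and don't build your argument on matching nerves. Inducing this driver lowers Cav2 in tongue nerves in tumor-bearing mice. That probably reflects recombination in Schwann cells, since Aldh1l1 colocalizes with S100 in tongue tumor tissue. Smaller tumors or sparser nerves following deletion elsewhere could also reduce the signal. Either way, you can't claim that the nerves were left alone.

Breed Cre-positive and Cre-negative floxed littermates and give both the same tamoxifen course. An oil group alone confounds the deletion with the drug. For the staining, find the bundles with a separate nerve marker, subtract background from the Cav2 intensity in their glial area, and average within each mouse. Leftover signal doesn't show that they were spared, because deletion in glia doesn't directly remove any axonal or vascular protein.

Locating a growth effect in the brain would take more evidence, and a local manipulation there is a sensible thing to try first. With the cross you have, treat the nerves as affected and write up any change in volume as a consequence of deletion across Aldh1l1-expressing cells.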